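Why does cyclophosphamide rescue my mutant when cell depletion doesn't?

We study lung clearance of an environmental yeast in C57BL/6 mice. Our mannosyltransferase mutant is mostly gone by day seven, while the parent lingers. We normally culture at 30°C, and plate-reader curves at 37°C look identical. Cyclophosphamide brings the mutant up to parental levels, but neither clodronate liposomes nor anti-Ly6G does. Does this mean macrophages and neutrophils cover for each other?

They might, or your depletions might be incomplete, but check temperature first. Your mice reach roughly 37.8°C when active at night, and normal growth at 37°C can conceal severe failure at 38°C. Cyclophosphamide can also cool mice by around a degree, potentially giving just the mutant a reprieve.

Run parent, mutant and complemented strains at 30, 36, 37, 38 and 39°C on three separate occasions. Include dilution spots, since agar can reveal a defect that looks mild in liquid. Probe medium-filled central and edge wells, aiming for ±0.2°C. Look for a falling mutant-to-parent growth rate ratio that complementation repairs.

Next, log core temperatures day and night in drug and vehicle mice, beginning before dosing. If the ratio drops between the treated and untreated temperatures, repeat with treated animals warmed to match vehicle animals. For each group, subtract mean log10 mutant burden from mean log10 parent burden. A gap that reopens with warming favours heat sensitivity, and one that stays closed favours immunity or another drug action. The thermal account has little direct testing behind it, so that control matters.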